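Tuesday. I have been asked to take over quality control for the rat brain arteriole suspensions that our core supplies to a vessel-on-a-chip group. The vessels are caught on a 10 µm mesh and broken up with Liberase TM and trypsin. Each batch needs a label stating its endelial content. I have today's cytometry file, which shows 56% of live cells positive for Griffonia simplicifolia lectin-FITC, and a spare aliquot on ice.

Before I print anything, what says those cells are endothelial? Only the lectin's record in mouse brain. In rat brain arterioles treated with these enzymes, it can stain smooth muscle while the CD31-positive cells stay dark. A little over half is just where I would expect smooth muscle to fall, so I could be promising about twice the endothelium we deliver.

Other labs don't all see this pattern, which makes the spare aliquot my test. I will stain it with lectin-FITC, anti-CD31-PE, anti-CD11b in a third colour and a viability dye. For the label, I want 100 times the CD31-positive, CD11b-negative count divided by all live singlets.

If lectin and CD31 pick out different cells, I will sort the lectin-only group and check Acta2 and Myh11 by quantitative RT-PCR. If they overlap heavily, lectin alone can't identify muscle here either.

For now, the 56% goes down as "Lectin-positive cells, presumptive vascular smooth muscle". If the chip group ever switches to pig vessels, I must test the binding afresh.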